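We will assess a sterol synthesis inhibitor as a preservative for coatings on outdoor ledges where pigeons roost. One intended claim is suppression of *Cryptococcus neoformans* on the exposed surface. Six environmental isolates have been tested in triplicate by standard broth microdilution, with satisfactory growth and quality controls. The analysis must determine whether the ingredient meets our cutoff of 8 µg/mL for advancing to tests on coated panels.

The standard readings will be analyzed as collected. Air incubation can understate a sterol inhibitor's anticryptococcal activity when the intended site is host tissue, where CO2 is near 5%. This coating will work in open air, so the assay already matches its atmosphere and no elevated CO2 arm is needed.

For each isolate, we will take the median of the three lowest concentrations giving complete visual inhibition, one from each replicate. Off-scale readings will be reported as exceeding the highest concentration. The ingredient advances if every median is 8 µg/mL or less.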